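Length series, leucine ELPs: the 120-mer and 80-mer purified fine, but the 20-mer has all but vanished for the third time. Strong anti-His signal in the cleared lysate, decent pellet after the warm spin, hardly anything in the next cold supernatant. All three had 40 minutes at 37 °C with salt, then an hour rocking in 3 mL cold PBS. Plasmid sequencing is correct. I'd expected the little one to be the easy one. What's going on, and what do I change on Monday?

My best bet is that your 20-mer is still in the warm pellet and isn't redissolving. Short ELPs normally have higher transition temperatures, but short leucine ones can stay aggregated far below the temperature at which they assembled, even when longer versions redissolve readily. The cold spin then discards your product. This doesn't hold everywhere, so check where yours went.

The other possibility is that it never came down. A decent pellet can be mostly E. coli protein, with the 20-mer left in the warm supernatant.

On Monday, run an anti-His blot of equivalent fractions of lysate, warm supernatant, cold supernatant and the leftover pellet dissolved in 8 M urea or SDS buffer. Use a Tricine gel and 0.2 µm membrane with a short transfer, and keep every fraction.

If it's in the pellet, drain off all the salty liquid and pipette it thoroughly into enough ice-cold water or low-salt buffer to stay below roughly 0.4 mg/mL. Rocking may not be enough, so bath sonicate on ice for 30 minutes before the cold spin. Spin a small portion first and blot both fractions, adding cold buffer and sonicating again if it's still insoluble. Next time, warm only until cloudy, spin promptly and chill the pellet immediately. If it's in the warm supernatant, concentrate the lysate and raise NaCl towards 3 M, or try ammonium sulfate.

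After three losses, I'd also put half the lysate straight onto nickel resin in the cold. For material that won't redissolve, use nickel in 8 M urea, then dialyse cold.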